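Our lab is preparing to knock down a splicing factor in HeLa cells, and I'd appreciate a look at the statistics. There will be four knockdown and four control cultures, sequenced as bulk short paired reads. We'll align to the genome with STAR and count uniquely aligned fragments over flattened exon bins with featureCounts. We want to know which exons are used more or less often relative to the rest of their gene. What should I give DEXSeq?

Give DEXSeq the raw exon-bin counts.

Its input needs adjusting in a neighboring kind of analysis, where Salmon apportions ambiguous reads among whole transcripts. That assignment adds variance, and in simulations, dividing transcript counts by their quantification overdispersion brings DEXSeq's gene-level false discovery rate under control. The benefit doesn't extend to every tool and results differ between labs, so transcript-level work warrants a check on simulated reads.

You are counting fragments directly from genome alignments. A fragment overlaps a bin or it doesn't, however many isoforms contain that bin. No probabilistic isoform assignment takes place, so there is nothing of that kind to divide out.

Run featureCounts at the feature level, allowing a fragment to count toward each bin it overlaps. Build a DEXSeqDataSet from those integers with the design `~ sample + exon + condition:exon`. Estimate size factors and dispersions, run testForDEU, and obtain effect sizes with estimateExonFoldChanges. Report the bins that pass your adjusted P-value threshold, and use perGeneQValue for a list of affected genes.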